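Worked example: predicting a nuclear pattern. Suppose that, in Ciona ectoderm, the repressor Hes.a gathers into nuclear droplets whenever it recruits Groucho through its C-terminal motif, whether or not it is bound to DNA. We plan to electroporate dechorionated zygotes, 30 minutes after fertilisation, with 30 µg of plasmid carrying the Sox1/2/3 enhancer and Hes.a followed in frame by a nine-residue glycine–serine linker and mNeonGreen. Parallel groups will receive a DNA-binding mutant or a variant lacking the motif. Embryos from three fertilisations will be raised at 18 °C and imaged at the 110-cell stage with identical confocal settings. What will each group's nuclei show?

Expressing ectodermal nuclei will show bright droplets with both wild-type Hes.a and the DNA-binding mutant, while the variant lacking the motif will give diffuse nuclear fluorescence.

Droplets depend only on Groucho recruitment, so we should ask whether mNeonGreen, attached just beyond the motif, could block it. That is unlikely. The short WRPW motif docks on an exposed surface of Groucho, such motifs can work at internal positions, and nine flexible residues give the tag room to move aside. Any effect on DNA binding would not remove droplets, since they don't require it. The two proteins that retain the motif therefore condense, and the one without it stays dispersed.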